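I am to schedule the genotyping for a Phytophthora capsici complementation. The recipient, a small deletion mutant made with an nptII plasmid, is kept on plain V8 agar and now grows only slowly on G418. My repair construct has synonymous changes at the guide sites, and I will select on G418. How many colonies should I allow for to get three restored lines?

Leftover Cas9 might recut the gene, but the altered guide sites take care of that. I am less comfortable using "slow" as my zero, because a weakened activity can do plenty in favourable circumstances. A binding motif disabled by one mutation can still block a protein when tethered to it, probably because its local concentration is so high.

Here, residual nptII expression could carry untransformed protoplasts through selection, and I would budget far too few PCRs. In P. sojae, partly silenced recipients give many false positives, whereas fully silenced ones can be selected with fresh nptII despite retaining the old DNA. For my species, that is only a suspicion.

So I'll first subculture until a line shows no growth on 50 µg/ml G418, no transcript by RT-PCR and no resistant colonies from viable protoplasts given no plasmid. A pilot transformation of that line will then set the number.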